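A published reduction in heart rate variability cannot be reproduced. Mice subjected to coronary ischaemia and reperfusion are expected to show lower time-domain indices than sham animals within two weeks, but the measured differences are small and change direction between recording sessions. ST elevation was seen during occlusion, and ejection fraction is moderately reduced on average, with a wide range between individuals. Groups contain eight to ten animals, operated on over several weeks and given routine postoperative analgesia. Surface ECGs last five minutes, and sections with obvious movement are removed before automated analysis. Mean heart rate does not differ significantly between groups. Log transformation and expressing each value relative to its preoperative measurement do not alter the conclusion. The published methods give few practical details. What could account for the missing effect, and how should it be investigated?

Most likely, session noise is swamping a modest effect, since the differences change direction. Five minutes largely captures handling stress, which suppresses variability in shams too. Habituate three times, allow ten minutes of settling and record for fifteen at a fixed hour and temperature.

Check the strain too. Restrained C57BL/6 mice can have little variability left to lose. This varies between laboratories, so compare baselines with C57BL/6 × 129 F1 hybrids before switching. Hybrids tend to start higher but survive infarction less well.

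Variable injury comes next, because ST elevation confirms ischaemia but not infarct size. Plot RMSSD against ejection fraction or scar size. Ectopic or misdetected beats can also inflate variability, so inspect traces blind. Finally, balance surgical batches and record well after analgesia ends.

Start by reanalysing existing traces, then record six shams on three days. If their fluctuations rival the published effect, fix the recording and recalculate group sizes, as ten is probably too few. If uncertainty persists, use telemetry with permanent ligation as a stronger comparator, although C57BL/6 may still show no change.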